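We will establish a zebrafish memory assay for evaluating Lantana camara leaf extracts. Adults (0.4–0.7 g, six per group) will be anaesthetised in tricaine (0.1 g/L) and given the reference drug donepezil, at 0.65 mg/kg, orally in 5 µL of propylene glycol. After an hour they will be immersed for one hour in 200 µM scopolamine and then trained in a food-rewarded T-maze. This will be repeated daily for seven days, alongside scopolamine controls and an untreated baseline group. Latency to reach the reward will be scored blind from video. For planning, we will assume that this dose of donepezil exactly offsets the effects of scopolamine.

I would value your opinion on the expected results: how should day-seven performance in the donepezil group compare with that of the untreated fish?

If donepezil exactly cancels scopolamine, what remains is everything else those fish receive that untreated fish do not: daily anaesthesia, gavage and propylene glycol.

The solvent is the largest concern. Five microlitres sounds trivial, but in a 0.4–0.7 g fish it is about 7–13 g/kg if undiluted, as written. That is roughly 100–170 mmol/kg, a substantial osmotic load, and in the range that causes sedation and incoordination in mammals. Some will be regurgitated or lost across the gills, but most would have to disappear within two hours for it to be negligible. Even then, the gut would have received a strongly hyperosmotic bolus every day for a week. Latency to food depends on appetite and swimming speed as well as memory, so modest sedation or gut irritation would lengthen it, and poorly motivated fish would also learn less from each session.

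Tricaine and handling are a smaller concern. Fish recover from brief anaesthesia at this concentration within minutes, so little direct effect should remain two hours later. Repeated netting and gavage could still reduce feeding, which would push latency in the same direction.

I would therefore expect the donepezil group to be slower than untreated fish on day seven, even with scopolamine fully offset, although the size of the gap needs a pilot. That shortfall could be mistaken for incomplete protection, and a useful extract in the same vehicle could look weak. Give donepezil hydrochloride in water, since you need only about 0.07 mg/mL, and use the least cosolvent that the extracts require. Give the scopolamine controls the same anaesthesia, gavage and vehicle, and add a matching vehicle group without scopolamine. That is the group the donepezil fish should match. Scoring correct arm choice, swimming speed and food consumption will help separate memory from malaise.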